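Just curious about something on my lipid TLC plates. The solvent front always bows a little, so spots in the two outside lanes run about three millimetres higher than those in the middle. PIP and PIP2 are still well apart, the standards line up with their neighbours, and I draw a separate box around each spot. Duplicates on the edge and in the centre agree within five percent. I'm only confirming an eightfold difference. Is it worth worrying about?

No, your plates are fine for this purpose. The bowing would matter if it made you misidentify a spot or include part of one lipid in another's box. Your PIP and PIP2 are well separated, the standards run with their neighbours, and individual boxes follow each spot wherever it ends up. Your duplicates also test the question directly, and a five percent disagreement between edge and centre is far too small to affect an eightfold difference.

What you are seeing is the ordinary edge effect. Solvent evaporates more readily near the sides of the plate, usually because the tank atmosphere is not quite saturated, so the outer lanes run slightly differently and the spots there tend to travel further. It changes where the lipid sits without changing how much is there.

If you ever want a straighter plate for a figure, line the tank with filter paper soaked in running solvent, leave it closed for thirty to sixty minutes before the run, and keep the outer lanes about two centimetres from the sides. It would only need real attention if spots began to merge or your edge and centre duplicates drifted apart. There is no need to rerun anything, so go ahead and use the numbers you have.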